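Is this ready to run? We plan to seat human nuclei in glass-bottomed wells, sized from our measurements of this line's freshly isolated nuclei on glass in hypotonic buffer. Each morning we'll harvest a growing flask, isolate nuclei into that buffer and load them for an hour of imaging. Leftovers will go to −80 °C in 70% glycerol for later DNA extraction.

Whenever a plan includes both a close fit and a preservation step, I check which comes first. Preservation may leave changes that a return to the original solution doesn't undo, making earlier measurements obsolete. Isolated nuclei frozen in 70% glycerol can stay roughly a quarter smaller across and a third smaller vertically after dilution. The mechanism hasn't been identified, but such nuclei would sit loosely in wells made for fresh ones.

That can only affect nuclei that have been stored before loading. Yours go directly from isolation to the wells, and the frozen portion never enters the device. You are using fresh dimensions for fresh nuclei, in the same buffer and on the same surface. Keep the wells as designed and run the plan as written.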